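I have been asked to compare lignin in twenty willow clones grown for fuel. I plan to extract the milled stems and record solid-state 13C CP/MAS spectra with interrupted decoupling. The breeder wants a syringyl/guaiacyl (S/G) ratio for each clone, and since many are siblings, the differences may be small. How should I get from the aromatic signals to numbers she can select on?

The S signal at 153 ppm overlaps the G signals at 148.5 and 146.5 ppm, so my ratios will depend on how I divide that shared area. My first thought would be to subtract a pine spectrum, since pine lignin is nearly all G. In poplar, though, that gives about half the ratio found by HSQC NMR and squeezes the samples together. If willow behaves likewise, I could not rank siblings.

I will fit those three peaks instead, along with any overlapping neighbors. What matters most is settling positions, widths and shapes on one representative spectrum, then letting only amplitudes change from clone to clone. S/G is the area at 153 divided by the sum of the two G areas.

Labs differ in what they find, and willow is a step away from poplar, so I will first put a few low, middle and high clones through both calculations. If they agree, I will keep the fit. If not, I will run HSQC on those clones and adopt whichever comes closer. Should neither come close, the breeder gets only trends, labeled with the method used.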